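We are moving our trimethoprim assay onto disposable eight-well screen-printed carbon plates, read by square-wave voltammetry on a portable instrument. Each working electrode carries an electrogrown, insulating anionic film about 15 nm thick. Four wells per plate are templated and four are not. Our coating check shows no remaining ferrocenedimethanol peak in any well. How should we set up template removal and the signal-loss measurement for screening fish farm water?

Most people would carry the coating-check probe straight into the assay. However, template removal can leave such a thin film nearly transparent to ferrocenedimethanol or hexaammineruthenium, so bound drug barely changes their currents. Printed electrodes and square waves still require a probe that the emptied film restrains. Your best first candidate is ferricyanide, despite its smaller signal.

Fill the wells with 10 mM ferricyanide in phosphate buffer, pH 7.4, and locate the peak against your printed reference. Measure each well before coating, after coating and after extraction. If the inks tolerate it, try 30 minutes of agitated 0.1 M NaOH. Aim for a sizeable extracted peak, I₀, that remains plainly smaller than the uncoated one.

Rinse with a set water volume, agitate with probe-free sample until binding plateaus, repeat the rinse and measure I. Judge conditions by S = (I₀ − I)/I₀ and by how far templated wells exceed untemplated ones.

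The probe ranking is unproven on your plates, so run the alternatives through the same stages. Then calibrate both well types against log concentration, using each well once, and check blanks, spiked farm water and related drugs.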